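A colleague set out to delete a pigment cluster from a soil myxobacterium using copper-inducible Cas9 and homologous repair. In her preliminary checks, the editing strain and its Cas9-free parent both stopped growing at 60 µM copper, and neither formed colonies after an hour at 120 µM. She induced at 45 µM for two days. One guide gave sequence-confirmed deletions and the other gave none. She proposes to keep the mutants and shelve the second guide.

A hurried review might blame Cas9 for the growth limit and demand a stronger dose, which would kill her cultures. When Cas9 sets that limit and the parent tolerates much more inducer, a one-generation pulse followed by inducer-free plating can reveal overlooked guides. Here the parent stops growing at the same concentration and dies after brief exposure to twice as much. Copper itself sets the limit, leaving no room for a severalfold increase. Her induction was appropriate. She should proceed with the confirmed mutants and record the second guide as unproductive under these conditions.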